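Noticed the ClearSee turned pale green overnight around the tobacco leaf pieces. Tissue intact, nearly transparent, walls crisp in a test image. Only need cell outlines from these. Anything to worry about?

No, that's normal. The green is chlorophyll that ClearSee has drawn out of the leaf, which is how it clears the tissue. With intact pieces and crisp walls, you can go ahead and image your cell outlines.

If you're keeping the pieces for later, move them into fresh ClearSee and store them in the dark at room temperature.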